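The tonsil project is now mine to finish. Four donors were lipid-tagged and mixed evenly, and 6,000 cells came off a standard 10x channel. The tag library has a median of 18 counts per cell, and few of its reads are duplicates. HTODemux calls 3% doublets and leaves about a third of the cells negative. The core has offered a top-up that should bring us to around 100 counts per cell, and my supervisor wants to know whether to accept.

Is there any way that extra reads could cost us cells? That happens when tag libraries are already well covered. As counts go from hundreds into thousands, HTODemux and GMM-Demux can start reporting real singlets as doublets.

We have 18 counts per cell, though, and the top-up only takes us to where most callers begin to perform well. With so few counts, many cells simply lack enough evidence for an assignment. The low duplication tells me that there are more tag molecules waiting to be read.

The doublet figure is unremarkable too. Recovering 6,000 cells implies about 4.8% in total, and three quarters of those should join different donors, which makes 3.6%. Our 3% is close, and a small rise as weak cells become classifiable would be reasonable.

I'll recommend accepting the offer and keeping HTODemux. When the reads arrive, I'll merge the runs, count unique tag molecules, normalize and call the samples again. After the usual look at the singlet, doublet and negative totals, the singlets can go on to clustering.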